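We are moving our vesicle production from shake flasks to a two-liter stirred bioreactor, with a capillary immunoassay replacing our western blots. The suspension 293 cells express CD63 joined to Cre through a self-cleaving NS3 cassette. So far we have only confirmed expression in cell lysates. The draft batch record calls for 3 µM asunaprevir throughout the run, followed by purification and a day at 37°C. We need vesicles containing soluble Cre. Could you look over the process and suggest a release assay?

Blocking the protease until sorting is complete and then warming the product is the usual plan, but it leaves Cre almost entirely tethered. Purified vesicles show no appreciable further cleavage, even over three days.

Delete both the asunaprevir and the warm hold. Uninhibited NS3 appears slow enough that some intact fusion enters forming vesicles and releases Cre there.

Run the reactor serum-free at 37°C and harvest 48 hours after transfection. Alongside it, grow one flask with 3 µM drug to identify the fusion peak, and another expressing unanchored Cre to measure passive loading. Purify at 4°C by differential centrifugation, iodixanol flotation and a PBS wash, then assay fresh or freeze at −80°C.

Using anti-Cre peak areas, report free/(free + fusion), and treat that fraction as fixed at isolation. Report free Cre per particle too, since early cleavage can give a high fraction with poor loading. Enclosed Cre should survive proteinase K unless detergent is present.

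The evidence is limited to representative blots, so use your inhibited flask to confirm the advantage before setting a specification.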